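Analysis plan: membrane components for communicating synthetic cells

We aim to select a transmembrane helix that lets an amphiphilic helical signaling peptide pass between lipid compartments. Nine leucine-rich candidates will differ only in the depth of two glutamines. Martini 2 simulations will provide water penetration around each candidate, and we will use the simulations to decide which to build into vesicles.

We will count midplane lipid tails around each helix as well as water. In this model, central polar residues generally assist crossing most, owing considerably to tail depletion that brings no extra water, so water alone misranks depths. Given uneven findings across labs, we will check our series with replicas against a fully hydrophobic helix, computing barriers for the central and wettest candidates if the counts disagree or remain unresolved. Vesicles may behave differently, so we will measure exchange directly. The central candidate will be built first, regardless of hydration, followed by a shallower comparator.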